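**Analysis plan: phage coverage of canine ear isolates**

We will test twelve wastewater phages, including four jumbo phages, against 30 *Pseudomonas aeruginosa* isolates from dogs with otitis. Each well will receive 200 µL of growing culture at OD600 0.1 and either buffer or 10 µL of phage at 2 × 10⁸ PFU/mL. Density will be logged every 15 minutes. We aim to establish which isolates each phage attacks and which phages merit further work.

**Primary outcome.** We will divide the area under each infected curve over 24 hours by that of the matching buffer control. Ratios below 0.8 will count as sensitive. The conventional virulence index will not govern selection, because it stops when the control enters stationary phase, and some jumbo phages of this species lyse only afterwards. Our window and threshold are practical choices whose greater accuracy has not been established.

**Secondary outcome.** Speed will be reported separately as the earliest time at which the cumulative ratio is below 0.8. All curves will be inspected, since regrowth could cancel out a short episode of lysis.

**Confirmation.** We will use purified stocks, as tailocins, toxins or endolysins in crude lysates might reduce density without phage multiplication. Induced prophages might do so even with purified stocks. We will therefore spot serial dilutions from 10⁹ PFU/mL on every isolate and look for single plaques, using 0.5% top agar, or 0.3% for jumbo phages.

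**Decision rule.** Pairs positive only in liquid will be retained as unconfirmed. No phage will be dropped until its full-day scores and plaque results have been reviewed.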